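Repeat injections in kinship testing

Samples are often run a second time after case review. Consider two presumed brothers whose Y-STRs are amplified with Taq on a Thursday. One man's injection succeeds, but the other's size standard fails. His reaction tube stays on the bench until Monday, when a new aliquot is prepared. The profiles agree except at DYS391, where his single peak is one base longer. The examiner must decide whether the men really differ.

Reamplify and size immediately before reporting a difference. In untreated product, Taq can follow normal A-tailing with a second untemplated base, until the longer fragment replaces the true allele. A clean peak therefore proves little, and reinjection merely measures the altered product again. Refrigeration slows the reaction without stopping it, while generous polymerase and prolonged final extension encourage it. Susceptibility depends on the primers and master mix. Whenever reruns are possible, stabilize product directly after cycling: freeze at −20°C, add EDTA to about 3 mM, or mix with three volumes of formamide.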